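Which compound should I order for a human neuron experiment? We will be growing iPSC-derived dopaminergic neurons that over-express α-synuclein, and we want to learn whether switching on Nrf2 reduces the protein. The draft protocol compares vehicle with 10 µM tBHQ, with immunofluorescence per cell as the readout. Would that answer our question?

Order CDDO-TFEA and trichostatin A (TSA) too, because a negative with tBHQ would settle little. Cultured mouse cortical neurons repress Nrf2 epigenetically. Once TSA relieves that, CDDO-TFEA lowers their over-expressed α-synuclein through Nrf2, yet 10 µM tBHQ does not detectably do so. That dose of tBHQ also kills neurons. Whether human dopaminergic cells behave alike isn't established, so check yours.

In astrocyte-free cultures, see whether 16 hours of TSA raises Nrf2 mRNA. Titrate the activator, reading SRXN1 in astrocytes for activation, and the stress gene JUN and survival in your neurons for harm. Then try the mouse schedule as a starting point: 1 µM TSA for 8 hours, followed by 250 nM CDDO-TFEA for 24 hours. Include vehicle, each drug alone and Nrf2-knockout cells.

Measure α-synuclein together with HMOX1, NQO1, JUN and survival. Keep astrocytes out, since their target induction can hide unresponsive neurons. Run tBHQ alongside after TSA if you like, and adopt whichever treatment lowers the protein while leaving your cells healthy.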